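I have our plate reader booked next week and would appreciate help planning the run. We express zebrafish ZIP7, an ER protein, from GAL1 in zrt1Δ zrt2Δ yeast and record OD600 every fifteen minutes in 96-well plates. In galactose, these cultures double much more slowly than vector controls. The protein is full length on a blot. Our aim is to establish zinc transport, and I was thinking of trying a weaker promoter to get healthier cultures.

Keep your promoter for now, because the slow growth may be your transport signal. An ER ZIP moves zinc into the cytosol, where it can apparently become harmful even when uptake is poor. Weaker expression would reduce both transport and protein burden, leaving you unable to separate them. Chelation is more informative.

1. Start both strains at equal density in galactose medium containing either 20 µM TPEN or solvent alone, using several independent transformants. TPEN crosses membranes, whereas EDTA mainly restricts zinc outside the cell.
2. Inspect the vector curves, and reduce the dose if they are badly suppressed. The starting concentration comes from agar assays and may need adjusting in liquid.
3. Make the decisive comparison, which is the ZIP7 strain with TPEN against the same strain without it. Its own doubling time must shorten. The two strains can also converge simply because the control slows. True rescue points to excess cytosolic zinc, since withholding a scarce nutrient should not make a protein cheaper to produce.
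4. Use spare wells for both strains with 3 mM ZnCl₂, as lower doses may show nothing. Extra sensitivity supports a TPEN rescue, but alone it could be two independent stresses, and it does not establish surface localization. Improvement with zinc would instead suggest ER depletion. If neither treatment has an effect, transport remains unresolved.
5. Compare both zinc pools with the vector in induced cultures. A ZRT1 promoter-luciferase signal should drop as cytosolic zinc rises. Alkaline phosphatase activity, an indirect measure of secretory zinc, should also drop. Follow p-nitrophenyl phosphate hydrolysis at 405 nm with equal lysate protein. Low activity does not show that depletion limits growth.

Describe rescue alone as consistent with zinc transport into the cytosol. This pattern rests on indirect evidence from one transporter, and TPEN binds other metals, so follow up with zinc add-back and a transport-dead mutant.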